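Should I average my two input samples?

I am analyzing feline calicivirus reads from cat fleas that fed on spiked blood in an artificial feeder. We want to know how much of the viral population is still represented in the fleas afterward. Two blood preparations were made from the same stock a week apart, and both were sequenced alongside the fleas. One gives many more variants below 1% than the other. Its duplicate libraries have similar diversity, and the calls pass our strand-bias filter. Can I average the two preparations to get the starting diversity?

Best answer: First find out which substitutions make up the difference. RNA in blood can acquire damage, probably guanine oxidation, that reads as G>T. Once copied into cDNA, it can pass strand-bias filters, and duplicates can share the bias of their batch. Averaging would carry that inflation into your baseline.

At matched depth, count all twelve substitution types in both preparations and the fleas. Use genome orientation, keeping G>U apart from C>A. For each X>Y, divide the Y bases at consensus X sites by total depth at those sites, and plot the calls along the genome.

If the richer preparation alone has scattered, rare G>U in excess, use the other one or sequence the stock. Failing that, exclude G>U in the affected frequency range from every sample and flag those calls as uncertain. A blanket 2% cutoff could erase most real input variants too.

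Recalculate diversity with and without G>U, checking whether the preparations converge and any difference from the fleas survives. The evidence comes from limited mosquito work, so skip the correction if your spectra are comparable.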